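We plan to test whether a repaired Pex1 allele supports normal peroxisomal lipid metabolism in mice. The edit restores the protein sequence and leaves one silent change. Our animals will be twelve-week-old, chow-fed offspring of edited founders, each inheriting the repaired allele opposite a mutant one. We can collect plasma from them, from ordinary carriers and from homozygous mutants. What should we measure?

Judging a genetic repair by a circulating metabolite calls for some thought about whether that pool will follow the repair. When only the liver of an affected mouse is corrected, C26:0-lysophosphatidylcholine (C26:0-LPC) can remain high for months although total hepatic C26:0 recovers. The reason is unknown, but this is an existing abnormality persisting in an animal that still has mutant cells.

Your mice will carry the repair in every cell from conception. If the allele works, they will have neither deficient tissue nor an earlier period of disease from which anything could persist.

So use the standard marker. Measure plasma C26:0-LPC by liquid chromatography and tandem mass spectrometry, with the three groups matched for age. A functional allele should give values like those of the carriers, well below the homozygous mutants.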